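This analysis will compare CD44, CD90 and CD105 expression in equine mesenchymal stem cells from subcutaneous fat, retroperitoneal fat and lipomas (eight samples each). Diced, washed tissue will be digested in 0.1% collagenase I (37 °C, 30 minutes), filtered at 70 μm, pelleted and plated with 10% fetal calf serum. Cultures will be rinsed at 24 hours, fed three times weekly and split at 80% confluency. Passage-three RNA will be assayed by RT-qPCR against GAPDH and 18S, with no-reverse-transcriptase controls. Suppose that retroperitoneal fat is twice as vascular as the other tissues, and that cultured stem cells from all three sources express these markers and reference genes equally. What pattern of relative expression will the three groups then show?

A cell released from retroperitoneal fat spends half an hour in collagenase, passes through a filter and lands on plastic among more blood and vessel cells than its counterparts from the other tissues. What matters is which of those neighbours remain when RNA is extracted.

A blood-forming precursor carries CD44 and could distort the comparison if it persisted. However, it is rare to begin with, attaches poorly and is likely to leave with the 24-hour rinse or a later feed. Any survivor lacks the cytokine support needed for sustained expansion. A macrophage may stick, but it divides little and tends to stay behind at trypsinisation. An endothelial cell, rich in CD105, also competes poorly in serum medium without added endothelial growth factors.

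Meanwhile, the stem cell attaches, spreads and divides repeatedly, with its brief digestion stress long past by passage three. As a rough illustration, contaminants making up 1% of one culture and 2% of another would shift a marker by less than 10%, even if they expressed it at ten times the stem cell level. A twofold difference would require a substantial surviving population, which this handling makes unlikely. Extra vessels may also supply more perivascular stem cells, but that changes the starting yield, which normalised expression does not measure.

The three groups should therefore show essentially equal CD44, CD90 and CD105 expression, with fold changes near one against either GAPDH or 18S. The greater vascularity of retroperitoneal fat should leave no appreciable signature at passage three.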